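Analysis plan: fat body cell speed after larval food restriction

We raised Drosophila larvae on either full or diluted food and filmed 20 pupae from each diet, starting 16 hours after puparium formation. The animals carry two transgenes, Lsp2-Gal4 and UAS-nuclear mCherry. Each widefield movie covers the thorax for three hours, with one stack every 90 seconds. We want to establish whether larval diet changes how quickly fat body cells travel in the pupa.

Speeds will be compared directly between diets. An additional control for labelling is needed when the tracked cells express an actin reporter. With this driver, Utrophin-GFP and GMA-GFP both alter migration speed, the latter without obvious actin defects, which makes LifeAct-GFP the preferred choice for such work. Our animals carry only the driver and a nuclear marker. No actin-binding probe is present, so there is no actin reporter bias to estimate and no further genotype is required.

The analysis will proceed as follows.

1. We will track nuclei automatically in Z projections and correct linking errors with the diet concealed.
2. We will keep tracks that last 90 minutes or longer.
3. Each track's path length will be divided by its duration, and these speeds will be averaged to give one value per pupa.
4. We will report the difference between diet means with a 95% Welch confidence interval, counting pupae as replicates.

Both groups share the same body region and frame interval, so neither requires adjustment. The difference will be our estimate of the effect of diet.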